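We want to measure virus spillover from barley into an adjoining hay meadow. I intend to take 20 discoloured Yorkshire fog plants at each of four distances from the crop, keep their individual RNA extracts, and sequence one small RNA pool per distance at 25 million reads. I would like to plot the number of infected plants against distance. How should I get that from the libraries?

Most people would scale the counts to viral reads, using the strongest pool to set a detection limit. But reads do not track the share of positive plants, and a mostly positive grass pool can give no viral contigs, probably because some infected plants yield scant viral small RNA. Use the libraries to list viruses, then assay all four pools for each by RT-PCR, even those without reads. Include controls and sequence the bands. For each positive pool, test all 20 extracts, and plot positives out of 20 with binomial intervals.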